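Does a culture still contain what was put into it? Consider yeast given an editing plasmid with a duplicated promoter. Cutting and repairing DNA slows growth, and recombination between the duplicates probably frees some cells of the machinery. The most vigorous colonies are consequently often those in which editing failed.

Consider also immortalized mouse macrophages edited to lack WNK1, a regulator of ion balance. The clones that grow up generally retain a functional copy, probably because complete loss triggers inflammatory cell death. Disabling that death pathway first makes knockouts recoverable.

In each, a step meant only to supply cells also sorts them, in favour of those spared the cost of the manipulation.

Worked case.

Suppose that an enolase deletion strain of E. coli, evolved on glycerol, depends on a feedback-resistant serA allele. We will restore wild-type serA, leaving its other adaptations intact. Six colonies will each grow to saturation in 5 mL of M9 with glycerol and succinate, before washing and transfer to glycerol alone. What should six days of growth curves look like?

Six flat lines would follow if the cells stayed as constructed. However, they first reproduce amid a resource that only an escapee can fully exploit, which allows rare escapees to multiply. The tubes probably do the sorting, as the yeast plate and the cloning step seem to, and the escapees carry new serA mutations that presumably weaken feedback inhibition. Expect an erratic set, with some cultures flat and others rising after hours or days. The allele could wrongly be judged unnecessary.

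As with the macrophages, the remedy is to lift the pressure before expansion, though here a change of medium suffices. Glycerol plus succinate probably accumulates suppressors before the assay starts, so preculture both revertant and parent on xylose plus 40 mM succinate. A reasonable, unoptimized xylose level is 5 to 10 mM. Wash three times in carbon-free M9 and inoculate 20 mM glycerol at OD600 0.01, with supplemented wells to confirm viability. The evidence covers only one evolved background, but the parent should grow while revertants stay flat for five days or more. Sequence the whole of serA in any exception.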